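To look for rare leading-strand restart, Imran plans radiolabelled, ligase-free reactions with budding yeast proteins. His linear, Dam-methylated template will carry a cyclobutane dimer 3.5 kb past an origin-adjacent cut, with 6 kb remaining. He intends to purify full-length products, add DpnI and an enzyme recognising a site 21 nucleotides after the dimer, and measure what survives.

**Why might this overcount?**

Gapped leading-strand daughters survive, but so can lagging-strand daughters.

**Where should he cut?**

He should spread three different sites over roughly 20 to 85 nucleotides, since restart gaps can outreach them all. Evidence for this range is thin, so he should add enzymes stepwise outward.

**How does he recognise success?**

Native then denaturing electrophoresis should show survivors containing 3.5 kb and nearly 6 kb strands. He stops widening once Okazaki fragments disappear and those strands remain. Testing for downstream duplex proves nothing here, because contaminants also pass.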